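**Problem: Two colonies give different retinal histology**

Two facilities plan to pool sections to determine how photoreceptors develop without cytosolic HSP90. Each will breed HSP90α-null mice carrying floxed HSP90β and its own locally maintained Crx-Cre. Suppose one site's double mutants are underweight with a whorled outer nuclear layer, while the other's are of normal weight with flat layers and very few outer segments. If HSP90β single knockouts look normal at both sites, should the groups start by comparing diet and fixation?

The telling detail is that each facility supplies its own "Crx-Cre," with no construct stated. Two lines go by that name, and they produce just this split. On an HSP90α-null background, HSP90β deletion with the 12-kb line causes whorls, reduced body size and misaligned teeth. With the 219-kb BAC line, mice grow normally and early lamination is largely preserved, but most outer segments fail to form. Matching diets and fixatives cannot remove a difference between drivers.

1. **Identify both constructs.** Keep the two sets of animals separate in the analysis. The 12-kb line recombines in retinal pigment epithelium in addition to photoreceptors, so its defects cannot be read as belonging to photoreceptors alone.
2. **Move both colonies to BAC-Crx-Cre.** It acts in the neural retina and shows no detectable recombination in the epithelium.
3. **Set aside the agreement between single knockouts.** Both drivers give normal retinas while HSP90α remains, so that agreement shows neither that the stocks are identical nor that they are specific.
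4. **Verify the knockout on stained sections at each site.** Look for HSP90β to be absent from photoreceptors and retained in the inner retina. That retained protein is why immunoblots of whole retina overlook the loss.
5. **Agree on postnatal day 9 for histology.** It suits both layering and outer segment scoring. BAC double mutants are down to a few rows of photoreceptor nuclei by day 17, when degeneration obscures how the cells developed.

When writing up the discrepancy, avoid declaring that the epithelium causes the whorls. Deletion outside the neural retina is one possible cause, and a difference in the timing, reach or completeness of deletion within the retina is another. Under either explanation, pool only the age-matched BAC animals with confirmed protein loss.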